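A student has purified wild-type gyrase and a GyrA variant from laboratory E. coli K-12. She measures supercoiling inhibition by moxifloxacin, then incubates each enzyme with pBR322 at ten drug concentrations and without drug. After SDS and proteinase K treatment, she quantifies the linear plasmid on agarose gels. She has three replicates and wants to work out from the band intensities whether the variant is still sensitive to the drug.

Consider where the linear band comes from. Let b be the percentage of input plasmid cut without drug, and p the percentage cut when drug is saturating. At concentration c, approximate the fraction of drug-bound complexes by θ = c^h / (CC50^h + c^h), where h is the Hill slope. Adding the free and bound contributions gives

cleavage = b(1 − θ) + pθ = b + Aθ, with A = p − b.

At c = CC50, θ is one half whatever A may be. CC50 therefore carries no information about the number of breaks. Nor does the catalytic IC50, since bound drug can halt supercoiling without holding DNA cut. A resistant variant can thus combine an unchanged IC50, a lower CC50 and an A near zero. Dividing the net signal by A leaves only θ and hides this.

She should fit unscaled, saturating curves from matched, active enzymes, each with its own b, and estimate A(variant)/A(wild type) with replicate uncertainty. Sensitivity requires preserved A and potency. A markedly reduced A supports resistance and makes CC50 unreliable. No cutoff is validated, so smaller reductions count as partial responses.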